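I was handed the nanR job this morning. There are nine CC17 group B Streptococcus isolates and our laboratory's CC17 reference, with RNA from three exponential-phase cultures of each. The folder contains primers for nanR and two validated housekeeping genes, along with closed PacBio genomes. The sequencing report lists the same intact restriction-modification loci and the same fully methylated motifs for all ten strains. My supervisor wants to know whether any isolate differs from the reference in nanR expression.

What matters most is settling the calibrator, and the sequencing report lets me keep ours. It has the same active restriction-modification systems as all nine isolates.

I would worry if they differed. Roughly 91% of CC17 isolates have SagCOH1II, which obstructs transformation and increases nanR transcription by methylating a site just upstream. BM110 is easy to manipulate because it lacks that system, and its nanR sits at the level of a deletion mutant. Calibrating carriers against a strain like that makes ordinary isolates look elevated, however clonal the lineage. But that requires a mismatch. My strains have matching genes, and their matching methylation shows that the methylases work. Further screening or diagnostic digests would add nothing, so I will do the standard comparison.

First, I will treat the RNA with DNase and reverse-transcribe equal amounts, keeping controls without reverse transcriptase.

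Second, I will run a dilution series of pooled cDNA to check each primer pair's efficiency and pick a dilution within the linear range.

Third, I will assay all three cultures of every strain in technical duplicate, with the reference and no-template controls on each plate.

Fourth, I will average the duplicate wells and calculate ΔCq as the nanR Cq minus the mean Cq of the housekeeping genes. Subtracting the reference's mean ΔCq gives ΔΔCq. Relative expression is then 2^(−ΔΔCq), provided efficiencies are close to 100%. Otherwise I will use the measured efficiencies.

Fifth, I will compare each isolate with the reference on the ΔCq scale using Dunnett's test. The question concerns individual strains, so the independent cultures are my replicates. I will report fold changes with confidence intervals.

I have no reason to predict a general shift above the reference. If an isolate does come out reproducibly high or low, I will report it at face value.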